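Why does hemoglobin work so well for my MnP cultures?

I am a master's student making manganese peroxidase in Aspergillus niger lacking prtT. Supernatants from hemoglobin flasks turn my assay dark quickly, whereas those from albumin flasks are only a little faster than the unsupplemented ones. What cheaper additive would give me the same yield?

Most people would reach for hemin, but it may achieve nothing. Albumin mimics hemoglobin poorly, which can falsely implicate heme. Try 5 g/L soy protein or 7.5 g/L skim milk from autoclaved stocks. Both lack heme, yet can match hemoglobin even without prtT.

Run them beside unsupplemented, filtered hemoglobin and fresh hemin cultures for four days. Divide each protein's gain by hemoglobin's, matching day and protein dose. A value near one means you need no added heme. Labs disagree about hemin, so check your strain before dropping it.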